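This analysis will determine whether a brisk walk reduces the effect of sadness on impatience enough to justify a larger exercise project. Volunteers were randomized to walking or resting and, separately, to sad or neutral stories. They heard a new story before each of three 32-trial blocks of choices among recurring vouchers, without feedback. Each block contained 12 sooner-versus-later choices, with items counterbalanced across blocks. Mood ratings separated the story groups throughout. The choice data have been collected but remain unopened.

Two thirds of the informative choices follow a second or third induction. Repeated inductions can sustain reported mood while their effect on choices wanes, so pooling may remove a third to a half of the sadness effect. That would leave less for walking to reduce and could lead us to abandon a useful intervention.

We will therefore register the mood-by-walking interaction in block one as the primary test before opening the data. It will be estimated by mixed-effects logistic regression on sooner-versus-later choices, with participant and item effects. The decision on the larger project will rest on this estimate and its confidence interval, and a wide interval will count as inconclusive.

A secondary model will include mood, walking, block and all their interactions, with blocks coded 0, 1 and 2. Since evidence on the rate of decline is sparse, we will also plot the sad-minus-neutral difference by block in each activity group. A gap that closes in both will not be credited to walking. Unless the effect proves stable, any follow-up will put its informative choices directly after the first story.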